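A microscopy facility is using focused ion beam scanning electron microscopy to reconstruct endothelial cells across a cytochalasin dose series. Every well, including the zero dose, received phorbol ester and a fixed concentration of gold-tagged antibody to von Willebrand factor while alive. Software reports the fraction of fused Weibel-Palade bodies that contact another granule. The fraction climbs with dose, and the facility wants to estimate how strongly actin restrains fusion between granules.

A quick curve fit would credit actin with an effect that may require the label. Consider how a contact arises. A granule opens, expels its cargo and has its membrane retrieved. Actin disruption slows expulsion and can leave it open for minutes, yet that alone does not increase cumulative fusion. Antibody additionally traps the cargo, probably stalling clathrin-mediated retrieval and leaving the membrane receptive.

Write the contact fraction at dose d as

F(d, a) = B + T(d) + aA + aI(d),

where a is 1 with antibody and 0 without, B is baseline, T is the drug effect, A is the antibody effect and I is their interaction. Subtracting the zero dose in the existing series leaves T(d) + I(d). Better resolution cannot separate these, and a small A says nothing about I.

Therefore repeat the series without antibody, applying gold label after fixation without permeabilisation. Then T(d) = F(d, 0) − F(0, 0), and I(d) = F(d, 1) − F(0, 1) − T(d). Because contact only suggests fusion, check fusion order by antibody-free live imaging.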